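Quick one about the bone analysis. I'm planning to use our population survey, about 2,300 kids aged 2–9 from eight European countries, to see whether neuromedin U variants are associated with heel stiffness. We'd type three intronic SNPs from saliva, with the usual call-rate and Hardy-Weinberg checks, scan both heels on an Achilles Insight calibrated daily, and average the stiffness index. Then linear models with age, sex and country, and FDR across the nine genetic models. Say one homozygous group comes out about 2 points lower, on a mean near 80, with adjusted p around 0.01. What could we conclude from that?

The omission I'd think about is body size, since neuromedin U is involved in appetite and energy balance, and size relates to heel stiffness. But a child's size can't change their genotype. If the variant affects size and size affects bone, that is one route for a real association, and adjusting for it would answer the narrower question of how much is independent of size. To create a spurious result, size would have to track genotype through something else, such as ancestry or a chance age imbalance, and your country, age and sex terms cover the main routes. Leaving it out is therefore reasonable for your question.

An adjusted p around 0.01 is good evidence after allowing for the nine models. You could conclude that this genotype is associated with modestly lower heel stiffness in these children, by about 2 points or 2.5%. As with any single candidate-gene result, it would need replication, and the intronic SNP may simply mark a nearby functional variant.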